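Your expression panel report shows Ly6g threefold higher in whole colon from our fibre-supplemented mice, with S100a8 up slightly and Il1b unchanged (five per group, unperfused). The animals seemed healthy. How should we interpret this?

I wouldn't read this as inflammation. A real neutrophil influx usually raises S100a8 sharply, along with Il1b.

My best bet is an epithelial or sampling difference. Although Ly6g is used as a neutrophil marker, healthy distal colonocytes express it strongly, while proximal ones express little or none. With so few neutrophils in healthy colon, epithelium probably supplies most of your signal. Fibre could alter those cells, or lengthen the colon and change which region you sampled. Noise is the next possibility, since threefold means little near the detection limit. Residual blood could explain the small S100a8 rise, but is less likely to raise Ly6g disproportionately.

Start with the individual raw values. If one mouse drives the result, or the signal is near background (Ct above about 33 for qPCR), I wouldn't pursue it. If it holds, test the remaining RNA for Cxcr2 and Csf3r for neutrophils, Krt20 for mature epithelium, Hoxb13 for distal position and Hbb for blood, and see which tracks with Ly6g.

Should the neutrophil genes rise too, stain sections for neutrophil elastase, with E-cadherin to exclude epithelium, to see whether the cells are inside vessels or in the mucosa, and measure faecal lipocalin-2. Next time, perfuse with PBS and take the same proportional segment from each colon. For now, report higher Ly6g without supporting evidence of inflammation.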